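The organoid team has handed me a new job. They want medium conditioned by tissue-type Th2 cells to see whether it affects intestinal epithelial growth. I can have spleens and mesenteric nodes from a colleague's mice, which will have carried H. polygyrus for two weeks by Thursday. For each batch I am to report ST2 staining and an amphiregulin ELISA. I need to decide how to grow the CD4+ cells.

My instinct for collecting a T cell product is to stimulate hard with anti-CD3/CD28. Here that would give me plenty of GATA3+ cells and hardly any amphiregulin. These cells have already met antigen in the mouse, and what they lack is a tissue cue. Even with IL-33 present, the antibodies would shrink both the share and the count of ST2+ cells.

So I will use plain wells, seeding total CD4+ cells at 0.5 million/mL in complete RPMI for five days with human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL). I have no need for IL-4 or anti-IFN-γ. TSLP would boost yield only when paired with IL-25, and I prefer the better characterized basic culture.

I will run IL-2-only and antibody-stimulated wells alongside it and count GATA3+ST2+FOXP3− cells. The ELISA will matter more than intracellular amphiregulin, since cells in IL-2 alone can stain without secreting.

I do not know whether the medium will affect organoids. It will contain leftover cytokines, so I will also supply identically supplemented medium incubated without cells.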